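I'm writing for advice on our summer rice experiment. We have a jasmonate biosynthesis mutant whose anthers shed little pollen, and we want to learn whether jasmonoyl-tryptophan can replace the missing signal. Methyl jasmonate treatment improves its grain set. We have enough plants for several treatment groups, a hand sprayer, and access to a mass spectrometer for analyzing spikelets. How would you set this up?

Ordinarily you would spray and compare grain set against methyl jasmonate, but that can make active conjugates look inert. In deficient Arabidopsis, methyl jasmonate restores fertility consistently, jasmonic acid seldom does, and the true hormone, JA-Ile, hardly ever does.

Rice may differ, so check first. Compare JA-Ile with vehicle and separately housed methyl jasmonate plants, using at least six each. Adjust delivery until JA-Ile repeatedly restores grain set, then apply your candidate identically. If both fail, draw no conclusion, even if they appear in spikelet extracts, which cannot demonstrate arrival in responsive anthers.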